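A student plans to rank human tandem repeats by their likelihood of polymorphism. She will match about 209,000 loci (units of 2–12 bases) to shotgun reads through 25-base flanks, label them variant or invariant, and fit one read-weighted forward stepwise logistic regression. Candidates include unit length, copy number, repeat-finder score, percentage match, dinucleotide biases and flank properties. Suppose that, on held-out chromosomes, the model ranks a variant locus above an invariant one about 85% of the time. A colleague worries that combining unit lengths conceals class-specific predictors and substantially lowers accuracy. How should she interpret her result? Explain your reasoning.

Follow a locus from the reference to its label. It is scored only if a read spans the repeat and both 25-base flanks, and those flanks place it uniquely. Arrays approaching the read length, large expansions and loci in repetitive surroundings are preferentially left behind. This is a small loss for short arrays in long reads, but it limits the range of loci to which her result applies.

The surviving reads then become a label. A polymorphic locus can look invariant when few chromosomes are sampled, while slippage or sequencing error can create a false variant. Read weighting sensibly reduces the influence of poorly sampled loci. Random mislabelling generally lowers measured performance, and systematic errors would have to account for a large share of variant calls to manufacture this result. That is unlikely, given how strongly real repeat variability depends on copy number and purity.

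Finally, the labels enter one regression, where a predictor peculiar to one unit length could be averaged away or dropped during selection. For that to cost much accuracy, common classes would need strongly different or opposing relationships. Yet more copies and purer repeats favour variation across classes, and unit length, score and composition already let the model absorb much of the difference. Any penalty from pooling is also already included in the held-out figure. Some of that figure may come from distinguishing classes, so performance within one class could be lower, but those distinctions are legitimate information for an overall ranking.

She should read the result as good discrimination, an area under the ROC curve of about 0.85, for detectable polymorphism among loci her reads can assess. It does not mean that 85% of individual calls are correct. The pooled model is a sound ranking tool, and separate models would probably change some predictors while adding little overall accuracy. She can quantify that for her colleague by comparing pooled and class-specific fits on the same held-out chromosomes.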